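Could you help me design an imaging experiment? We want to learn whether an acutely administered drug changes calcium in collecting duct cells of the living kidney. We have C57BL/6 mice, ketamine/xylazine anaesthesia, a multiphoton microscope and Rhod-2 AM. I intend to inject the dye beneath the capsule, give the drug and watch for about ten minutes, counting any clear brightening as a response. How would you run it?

Change both the loading route and the definition of a response. A subcapsular injection gives almost no collecting duct labelling, and the transport inhibitor sulfinpyrazone does not rescue it. Micropuncture gives patchy but usable labelling. Once loaded, some cells produce roughly threefold fluorescence peaks without any drug, so brightening alone proves little.

1. Anaesthetise the mouse, then exteriorise and stabilise the kidney.
2. Dissolve Rhod-2 AM in DMSO and dilute it to 10 µM. Fill a pipette with a tip about 2 µm across.
3. Under a stereomicroscope, puncture a superficial tubule or the interstitium beside it. Infuse at 5–10 nl/min for 15–20 minutes.
4. Find a Y-shaped junction and look downstream for the mixed, bulging cells of a collecting duct. Verify that those cells themselves contain dye and that fluid is still flowing. If they are dim, try allowing about 30 minutes for de-esterification before increasing the dose.
5. Image bright cells with 860 nm excitation for ten minutes before dosing and ten minutes afterwards. Do the same in mice given vehicle.
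6. Measure over each nucleus. Calculate F/F₀ as (cell signal − background)/(resting signal − background), taking the resting signal between peaks.
7. Work out how peak size and frequency change from baseline, and compare those changes between drug and vehicle. Each mouse is one replicate.
8. Follow luminal diameter as a rough guide to flow. Increased flow raises calcium in isolated ducts, so your drug could act indirectly.
9. End with a positive control, such as local ATP, before classing any cell as unresponsive. Poor loading can also produce a flat trace, which makes the percentage of responding cells unreliable.

Conclude that the drug alters duct calcium only if the change from baseline goes beyond that seen with vehicle.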